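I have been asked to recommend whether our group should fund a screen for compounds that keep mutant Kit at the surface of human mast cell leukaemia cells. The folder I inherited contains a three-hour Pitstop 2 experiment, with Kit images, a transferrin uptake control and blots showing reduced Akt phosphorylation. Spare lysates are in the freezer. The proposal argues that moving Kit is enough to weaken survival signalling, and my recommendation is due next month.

The usual reading is that blocked transferrin uptake means Kit is stuck at the surface, but that assumes Kit has no other way in. Active Kit can apparently take a filipin-sensitive route instead and be degraded within three hours. I could end up recommending a relocation screen on the strength of receptor loss.

I will first blot the spare lysates for mature Kit, at about 160 kDa, and normalise it to p85. A drop from vehicle would leave the Akt result ambiguous.

Next I need cells given 50 µM Pitstop 2 and 1 µg/mL filipin together for three hours, alongside vehicle and each drug singly. Other groups have had mixed outcomes, and I cannot assume that rescue works in human cells. I must see both a membrane outline and an undiminished mature band.

If I get both, I will compare phosphorylated Akt over total Akt across the conditions. A fall beyond anything filipin causes alone would support the screen. If mature Kit still disappears, I will report that the proposal's premise remains untested.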